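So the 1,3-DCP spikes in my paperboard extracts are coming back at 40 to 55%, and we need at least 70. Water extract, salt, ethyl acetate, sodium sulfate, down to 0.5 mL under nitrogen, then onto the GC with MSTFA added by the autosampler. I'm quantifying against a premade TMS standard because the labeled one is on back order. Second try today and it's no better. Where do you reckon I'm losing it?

My best bet is incomplete silylation in the inlet. Your premade standard is already fully derivatized, so any shortfall in the reaction looks like lost recovery. MSTFA boils near 130 °C and can leave a hot liner before it finishes reacting. Ethyl acetate also stays fairly wet after sodium sulfate, and water consumes MSTFA. Try adding 50 µL of MSTFA with 1% TMCS to 100 µL of today's extract, before any reagent has touched it, and heating it capped at 70 °C for 45 to 60 minutes. If recovery jumps after allowing for dilution, you've found it.

To keep co-injecting, try the inlet near 100 °C, or ramp it from 60 to 250 °C at 2 °C/s with two minutes splitless. Cooling doesn't help on every setup, so compare peak areas with your current setting, and expect conversion to stay partial.

Next is the blowdown, because 1,3-DCP is volatile enough to leave with the solvent. Use barely moving nitrogen at room temperature, add about 0.5 mL of isooctane as a keeper, and stop at 1 mL if sensitivity allows. Never let it approach dryness.

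Third is the extraction, as DCP is quite water soluble. Saturate with salt and extract three times, then dry over fresh sodium sulfate and rinse the cake. Check the water extract's pH too, because carbonate filler can make it alkaline, which converts DCP to epichlorohydrin. Keep it cool and around pH 6.

To separate these in one run, spike duplicate blank extracts with free DCP before partitioning, before blowdown and after blowdown, and include the same amount in dry ethyl acetate. A low solvent standard means the inlet reaction is poor, while a good standard with a low final spike points to water or matrix. Any further drop between spikes locates a physical loss. If all are fine, the loss is in the initial water extraction.

Until the labeled standard arrives, calibrate with free DCP spiked into blank extract and derivatized exactly like the samples. A surrogate such as 1,3-dibromo-2-propanol, added at the start, will help track losses. If evaporation remains the problem, skip it and use a larger injection, or if silylation stays erratic, switch to heptafluorobutyrylimidazole in a dry hexane extract.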